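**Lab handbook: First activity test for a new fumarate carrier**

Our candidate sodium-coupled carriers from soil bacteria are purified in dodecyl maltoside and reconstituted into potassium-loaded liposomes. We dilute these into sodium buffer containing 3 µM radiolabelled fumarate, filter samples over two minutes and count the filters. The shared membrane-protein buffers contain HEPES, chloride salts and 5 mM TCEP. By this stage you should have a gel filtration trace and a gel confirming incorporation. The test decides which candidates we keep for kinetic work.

Adapt the shared buffers first, or active carriers may give near-background counts.

1. **Mark every ingredient with two or more acidic groups, including purification carryover.** Treat millimolar amounts as inhibitors until tested. TCEP has three carboxylates, and its size is no protection because the excess bulk may point into solvent.
2. **Leave out the reductant if possible.** Otherwise, use 5 mM β-mercaptoethanol, which lacks carboxylates, or at most 0.5 mM TCEP. The shared recipe supplies over a thousand TCEP molecules per fumarate, so even weak binding matters.
3. **Titrate each marked ingredient against additive-free and protein-free controls.** Keep a concentration that leaves the initial rate unchanged, since our TCEP limit derives from just one transporter.
4. **Match final pH, sodium and potassium.** TCEP hydrochloride acidifies buffers, and neutralising it adds cations.
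5. **Compare TCEP with equimolar β-mercaptoethanol.** Inhibition by TCEP alone argues against a redox effect. Call it competitive only if extra fumarate restores uptake.
6. **Reject candidates only after testing them in the revised buffer.** Empty liposomes cannot distinguish inhibited protein from dead protein.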